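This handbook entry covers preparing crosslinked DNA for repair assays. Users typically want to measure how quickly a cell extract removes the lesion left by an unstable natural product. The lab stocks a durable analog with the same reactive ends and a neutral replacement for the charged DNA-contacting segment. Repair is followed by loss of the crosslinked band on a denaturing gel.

1. Test parent and analog on native and substituted duplexes first, including sites the parent rejects. Losing a segment that both attracts and excludes can reverse preference, leaving your intended repair substrate almost unmodified.
2. Match buffers and stay below saturation on each agent's best duplex. Evidence for reversal is limited, and conditions could contribute.
3. Rank crosslinked/(crosslinked + uncrosslinked) intensities within each agent, because effective doses differ.
4. Proceed only if rankings and mapped reacting bases agree. Otherwise, your repair rates may describe a lesion the natural product rarely makes.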